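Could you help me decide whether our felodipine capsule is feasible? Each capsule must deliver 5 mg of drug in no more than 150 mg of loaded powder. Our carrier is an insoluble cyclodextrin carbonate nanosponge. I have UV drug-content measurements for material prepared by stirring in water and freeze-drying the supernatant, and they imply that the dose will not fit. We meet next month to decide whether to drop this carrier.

Rejecting the carrier now could mistake felodipine's poor water solubility for low polymer capacity. Fully dissolving the drug and retaining the particles might raise loading about tenfold, though that needs confirming for felodipine.

Provided the polymer tolerates absolute ethanol, stir it at 5 mg/mL in a 10 mg/mL ethanolic drug solution for 48 hours, unheated and protected from light. Filter, dry for three days at 25 °C, and assay beside similarly recovered water and 50% ethanol controls, checking for surface crystals. Your capsule needs at least 100 × 5/145, or about 3.5%, loading relative to carrier mass.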